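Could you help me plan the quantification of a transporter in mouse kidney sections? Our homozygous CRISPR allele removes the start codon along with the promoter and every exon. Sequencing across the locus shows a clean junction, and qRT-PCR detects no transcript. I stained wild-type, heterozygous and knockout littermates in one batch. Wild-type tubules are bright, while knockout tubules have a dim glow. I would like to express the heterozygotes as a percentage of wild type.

Use the knockout sections as your blank. Dim staining deserves suspicion when an edit only destroys the start codon or shifts the frame just after it, because the surviving mRNA may still yield protein from a later in-frame ATG. Your allele removes the whole gene, and you have verified both the locus and the loss of transcript. There is nothing left to translate, so the glow is autofluorescence or nonspecific antibody binding.

1. Image all three genotypes with the same settings, keeping the brightest wild-type tubules below saturation.
2. Outline comparable tubules using morphology or a separate marker, so that transporter brightness does not influence your selection.
3. Calculate a mean intensity for each mouse. Average the knockout mice to get N and the wild-type mice to get W.
4. For each heterozygote with intensity H, calculate 100 × (H − N)/(W − N).
5. Report the mean and spread, treating animals as the replicates.

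You can call this line a null, and you need no additional allele for this measurement.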